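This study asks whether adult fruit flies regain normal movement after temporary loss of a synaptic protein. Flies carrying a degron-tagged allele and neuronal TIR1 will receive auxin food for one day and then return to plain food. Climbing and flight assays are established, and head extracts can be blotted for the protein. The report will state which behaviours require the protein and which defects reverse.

We will first estimate when climbing and flight each decline under continuous auxin, using flies of equal age at testing. Blots will establish how long protein stays low after the pulse. Any behaviour whose onset falls after the food change, but within that period, will be flagged for possible late decline.

Following only the defects present at transfer would miss this, because behaviour can lag protein loss and depletion can outlast feeding. Both behaviours will therefore be compared with age-matched controls at transfer and 24 and 48 hours later, then classified separately as unaffected, recovering, persistently impaired or delayed in onset.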